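Dear student,

How can a protein do its job and leave no trace? Geneticists map DNA binding by tethering a nuclease to a protein and locating the cuts. With too short a tether, cutting can vanish, probably because the enzyme cannot reach the DNA.

Microbiologists test stickiness by letting bacteria settle. Yet a surface protein can hold packed cells together without making suspended ones meet and sink. Its effect appears when they time how slowly a pellet disperses.

Each test demands something beyond the property being studied. Now consider your project.

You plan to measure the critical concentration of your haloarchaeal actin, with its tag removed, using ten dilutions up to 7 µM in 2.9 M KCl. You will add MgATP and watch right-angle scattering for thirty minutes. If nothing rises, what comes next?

Polymerizing is your equivalent of binding or sticking, and scattering enough light is the further demand, so you might condemn a working preparation. Such an actin can pellet with ATP yet remain optically silent for three hours. Waiting alone may not rescue it.

Confirm assembly by pelleting at about 436,000 × g for 30 minutes. Then try scattering with 17.6% PEG 8000, which probably works by drawing filaments into bundles. That dose comes from one protein, so adjust it until ATP gives a signal and ADP doesn't, with no salt crystals. Incubate your dilutions for three hours at 37 °C, subtract PEG blanks and fit the breakpoint. Report it beside the PEG-free pelleting value, which it should approach.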